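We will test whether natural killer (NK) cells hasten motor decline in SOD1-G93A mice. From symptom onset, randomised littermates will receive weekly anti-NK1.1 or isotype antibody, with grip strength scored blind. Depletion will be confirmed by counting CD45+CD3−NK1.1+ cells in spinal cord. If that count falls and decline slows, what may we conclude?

One marker both selects your target and verifies its removal. Anything else bearing it is silently included, and its behaviour attributed to the target. PCR users meet this in heart triadin, where a second RNA shares the final exons and is mistaken for the long transcript. You could similarly credit NK cells with damage done by myeloid cells.

In symptomatic cord, microglia and F4/80+ myeloid cells can be NK1.1-positive, so the antibody may affect them too. Your result would implicate only NK1.1-bearing cells. Published findings conflict, so check both arms: count myeloid compartments using CD45, CX3CR1 and F4/80, count nonmyeloid CD3−NKp46+CD49b+ cells separately, and measure Klrb1c, which encodes NK1.1, in sorted microglia.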